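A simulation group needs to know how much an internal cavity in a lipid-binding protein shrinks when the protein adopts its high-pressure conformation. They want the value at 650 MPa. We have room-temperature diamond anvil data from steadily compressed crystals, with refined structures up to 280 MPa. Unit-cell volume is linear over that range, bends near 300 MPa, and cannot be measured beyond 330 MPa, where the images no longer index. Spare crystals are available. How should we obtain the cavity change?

The required quantity is ΔV = Vcavity(650 MPa) − Vcavity(ambient). Extrapolating the existing structures would only describe compression of the starting conformer, so we need diffraction from the new one.

Consider where diffraction comes from. Bragg intensity is proportional to the squared magnitude of the structure factor averaged over unit cells. When molecules adopt different conformations and push their neighbors out of register, that average shrinks and the spots fade. A rapid ramp into a transition may create just such a mixture. If cooperative switching is slow, the lattice needs time while it is still ordered, and a wait at the target may come too late. This suggests a long incubation well below the transition. The mechanism is only proposed, and practical support comes from a single protein, so treat your first crystal as a test.

1. Stabilize a fresh crystal in the pressure medium.
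2. Take two-thirds of the failure pressure as a first guess: (2/3) × 330 = 220 MPa. This lies within the linear range, as it should.
3. Keep the crystal there for 12–16 hours, even if its diffraction weakens. This is the step that matters most.
4. Measure the pressure again and ascend to 650 MPa. Increments of 50 MPa every 5–10 minutes are plausible but untested.
5. Collect when pressure and cell dimensions are steady. If diffraction disappears, repeat with a new crystal and a longer incubation or another holding pressure.
6. Plot cell volume against pressure and look for a break, which may be upward. Check the coordinates and B-factors for an accompanying change.
7. Obtain an ambient structure in the same medium, since additives such as concentrated PEG can order loops. Calculate both cavity volumes with identical probe settings and subtract.

If the protein unfolds or the new conformer cannot pack, incubation is unlikely to help, and the cavity change should be reported as undetermined.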